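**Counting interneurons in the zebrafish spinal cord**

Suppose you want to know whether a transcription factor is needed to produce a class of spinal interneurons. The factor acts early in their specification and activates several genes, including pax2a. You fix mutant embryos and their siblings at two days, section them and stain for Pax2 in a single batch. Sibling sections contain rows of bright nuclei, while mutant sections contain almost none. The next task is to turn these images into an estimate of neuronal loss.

First establish that the stain can find these neurons in a mutant. Removing an activator may leave each cell with too little Pax2 to cross the detection threshold. Bright siblings show only that normal amounts are detectable, so even identical processing can exaggerate the loss.

Optimize on adjacent mutant sections, at a stage or position where some of the neurons persist. Compare pH 6 citrate retrieval (95°C for 15 minutes, then 20 minutes of cooling), acetone (−20°C for 10 minutes, then 10 minutes of air-drying) and both, all before blocking. Give each a no-primary control. Acetone is only a candidate here, since its support is limited to weak PAX7 in mouse muscle and it can damage epitopes and fluorescent reporters.

Apply whichever treatment gives the clearest specific nuclear signal in mutants to both genotypes. Count cells per spinal cord area, report intensity separately, and check an independent marker or lineage label. Until then, write that few Pax2-positive cells were detected under these conditions.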